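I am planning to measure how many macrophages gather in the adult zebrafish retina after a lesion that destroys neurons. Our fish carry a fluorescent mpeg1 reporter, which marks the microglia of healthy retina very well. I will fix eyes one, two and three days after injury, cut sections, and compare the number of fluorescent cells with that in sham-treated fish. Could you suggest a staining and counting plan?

An mpeg1 reporter that labels every L-plastin⁺ leukocyte in control retina can still miss macrophage-like cells in the first three days after a destructive lesion. Requiring fluorescence then removes cells from the injured group alone. This has been seen with gl23 mpeg1:mCherry in fixed sections after ouabain. The evidence is visual, and neither the size nor the cause of the shortfall is established. With another line or lesion it is only a risk, but the extra stain is cheap enough to include by default.

The change that matters most is to let L-plastin decide which cells you count. The sampling and supporting stains here are workable, though not proven better than alternatives.

1. Cut 5 µm cryosections and block for 30 minutes in 20% goat serum.
2. Apply rabbit anti-zebrafish L-plastin at 1:10,000 overnight. Follow with secondary antibody at 1:200 for one hour, in a colour distinct from your reporter, and add DAPI.
3. In the inner retina of three or four non-adjacent sections per fish, count every nucleus surrounded by L-plastin, whether or not the reporter is visible.
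4. Report cells per 100 µm along the base of the outer nuclear layer as well as per 1000 µm², because injury changes retinal thickness.
5. Stain separate sections for neutrophils with rabbit anti-zebrafish Mpx at 1:200. Stain others with H&E, using 0.1% hematoxylin for five minutes and 0.5% eosin for one minute. If your lesion is ouabain, expect very few neutrophils and many vacuolated cells containing debris.

L-plastin reveals the missed cells, but it labels other leukocytes too, and Mpx and H&E describe the population without settling each cell's lineage. Report your time course as leukocyte counts, and use the word macrophage only as far as morphology or a second marker such as mfap4 supports it.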